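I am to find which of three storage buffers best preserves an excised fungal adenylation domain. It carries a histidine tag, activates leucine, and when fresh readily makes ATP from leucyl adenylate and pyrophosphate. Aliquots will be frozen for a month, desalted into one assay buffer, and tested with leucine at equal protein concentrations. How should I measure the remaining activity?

Carryover of storage additives is the obvious worry, but desalting deals with that.

ATP-pyrophosphate exchange would be customary, although its signal requires a step beyond the one I care about. Such assays can miss working enzymes that fail only the added step. Here label reaches ATP through reversal, so an effectively irreversible domain would probably look dead and need rescreening by hydroxylamine trapping.

Making ATP from leucyl adenylate and pyrophosphate is that very reversal, however, and I am using the same enzyme and substrate. I'll use exchange, with 5 mM leucine, 5 mM ATP and 1 mM labelled pyrophosphate at 25 °C. I'll count charcoal-bound label at early times, subtract the no-leucine control, and rank the buffers by initial rate against fresh protein.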